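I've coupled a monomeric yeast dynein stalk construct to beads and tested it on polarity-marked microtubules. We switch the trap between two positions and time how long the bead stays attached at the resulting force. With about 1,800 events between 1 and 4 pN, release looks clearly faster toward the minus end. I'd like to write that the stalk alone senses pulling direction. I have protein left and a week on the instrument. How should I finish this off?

Spend the week on slow ramps with that same preparation. Switching the trap can briefly load the bond at thousands of pN/s, which may change how it breaks. That can create a directional difference that vanishes under gentle loading, and more events won't remove it.

Keep the trap fixed at 0.06 pN/nm and sweep the stage along the microtubule at 90 nm/s, alternating direction. Accept only attachments that start at zero force, rejecting any that form before the bead has recentered. Fit a line to the 200 ms preceding each rupture to obtain the real loading rate r(F).

For each direction, compute the release rate k(F) = r(F)p(F)/S(F), where p is the rupture-force density and S is the fraction still bound at F. Bootstrap the intervals and compare the force distributions with a Kolmogorov–Smirnov test. Include a nucleotide-free complete motor domain, which should hold more tightly backward.

Then overlay ramp and switching rates, one direction at a time. If they agree, your claim stands. Otherwise, call the asymmetry protocol dependent. The loading spike is only a suspected cause, which you can probe by lengthening the rise time.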